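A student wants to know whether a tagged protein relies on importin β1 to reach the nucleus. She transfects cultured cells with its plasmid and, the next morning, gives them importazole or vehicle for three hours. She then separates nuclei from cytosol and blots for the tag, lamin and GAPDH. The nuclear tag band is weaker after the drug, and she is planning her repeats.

**Question 1. Why is the weaker nuclear band insufficient, and must the cytosolic band rise if import is blocked?**

Importazole can reduce the overall amount of a transiently expressed protein within three hours. Nuclear loss may therefore reflect less protein, less import or both. Even with a real block, the nuclear band may roughly halve while the cytosolic band fades slightly. Lamin and GAPDH are long-lived, so they can stay steady throughout.

**Question 2. How should she design and analyse the repeats?**

She should express a non-nuclear protein with the same tag and promoter in parallel, giving each construct both drug and vehicle. This control's cytosolic change estimates the general decline, and its nuclear signal marks background.

After checking both markers in both fractions for purity, she calculates N as nuclear tag divided by lamin, and C as cytosolic tag divided by GAPDH. Within each of at least three independent experiments, she then calculates:

R = (N_drug / N_vehicle) / (C_drug / C_vehicle)

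A uniform drop in abundance cancels out. She can infer impaired import only if nuclear loss exceeds the general decline, with R reproducibly below one and no similar nuclear loss in the control. Equal proportional losses suggest reduced abundance alone. R is unreliable when nuclear signal is near background.

**Question 3. What should she verify before concluding?**

The decline is documented for only a few proteins, and labs report mixed results. Her control may also turn over differently from her test protein. She should therefore compare drug and vehicle whole lysates for both constructs. If totals fall sharply, she should check viability and reduce the dose or duration. Co-immunoprecipitation with importin β1 and imaging of mutants that bind it poorly would provide independent support.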